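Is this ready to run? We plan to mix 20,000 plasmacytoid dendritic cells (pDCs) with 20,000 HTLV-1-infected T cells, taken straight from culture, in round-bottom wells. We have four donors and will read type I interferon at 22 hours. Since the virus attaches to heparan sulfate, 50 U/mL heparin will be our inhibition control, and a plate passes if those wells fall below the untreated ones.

Best answer: Your control borrows a competitor of free particles and applies it to particles held on a cell. Anything embedded in a surface matrix may be out of a competitor's reach, and a long molecule with many binding sites may fasten that matrix to a neighbouring cell.

Your infected cells will still carry their virus-bearing coat, and heparin is a long, charged chain that probably links it to the pDC. The control wells are likely to read high, so you would reject good plates.

With intact HTLV-1-infected cells, expect this dose to increase pDC contacts and interferon without detectably changing transmission. The evidence is thin, so don't count on a particular size. Use the envelope's receptor-binding domain as your inhibition control instead. If you keep heparin, treat it as an experimental arm, titrate it and compare within donors. Count cell pairs by imaging flow cytometry at 4–5 hours, keep your 22-hour interferon reading, and use a separate reporter T-cell assay for any claim about transmission.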